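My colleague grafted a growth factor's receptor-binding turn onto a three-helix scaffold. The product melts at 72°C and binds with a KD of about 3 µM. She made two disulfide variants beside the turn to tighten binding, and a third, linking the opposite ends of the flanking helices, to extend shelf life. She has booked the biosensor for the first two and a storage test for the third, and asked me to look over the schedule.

The shelf-life variant belongs on the biosensor too, because it could be her best binder. Melting at 72°C shows that the scaffold folds, but its helices may still hold the turn incorrectly. Fastening their remote ends can strengthen binding by over an order of magnitude, sometimes surpassing crosslinks beside the turn. Support for this is narrow, so her own measurements must decide. She should run monomeric samples of all three with the parent, scout from 5 nM to 50 µM, then center a twofold series on each estimated KD and compare affinities and off-rates.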